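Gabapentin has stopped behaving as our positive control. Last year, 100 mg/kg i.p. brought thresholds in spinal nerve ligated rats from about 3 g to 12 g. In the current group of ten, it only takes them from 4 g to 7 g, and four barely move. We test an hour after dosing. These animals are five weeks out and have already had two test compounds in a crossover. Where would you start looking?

I would start with the gabapentin solution and its delivery, since four near failures could be missed injections. Gabapentin normally still works five weeks after ligation.

1. Dosing is the likeliest and easiest fix, because i.p. injections can land in gut or fat. Make fresh solution, for example 50 mg/mL in saline at 2 mL/kg, using current body weights.
2. The crossover may have changed the animals through drug carryover or learned withdrawal from repeated testing. Check whether poor responders share a treatment sequence, and rest everyone for a week, or five half-lives if longer.
3. You may be missing the peak, which can fall nearer two hours.
4. Testing may have drifted since last year. Check the filaments on a balance, and compare the tester, habituation and rat supplier.

After the rest, run fresh gabapentin against saline in a blinded crossover, testing at baseline and at one, two and three hours. If the four now respond, delivery or carryover was probably responsible, while a late rise points to timing. If the same four fail again, they may be true poor responders, but keep them in the analysis.

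Should the whole group stay weak, test six to eight drug-naive rats two weeks after ligation with a new lot. Until the control works, treat negative results for your two compounds as inconclusive.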